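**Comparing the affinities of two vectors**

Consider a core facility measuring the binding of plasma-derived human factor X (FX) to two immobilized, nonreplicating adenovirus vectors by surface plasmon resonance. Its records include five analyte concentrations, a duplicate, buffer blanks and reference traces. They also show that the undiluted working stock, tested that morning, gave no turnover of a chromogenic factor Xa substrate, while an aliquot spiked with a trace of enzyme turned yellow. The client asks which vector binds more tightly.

FX isolated from plasma may carry enough active Xa to distort sensorgrams on some adenovirus types while leaving others unaffected. This is known from practical experience rather than systematic comparison. An untested stock is therefore incubated with the irreversible inhibitor GGACK, at 125 µM for 30 minutes on ice, and dialyzed before vectors are compared.

Here, however, the material actually injected has been tested for activity. It showed none, and the spiked aliquot establishes that the assay could detect a trace in that same solution. A clean gel would not have given this assurance. The facility has no reason to add inhibitor or repeat the run.

The analysis proceeds in the standard way. Subtract the reference and blank responses, check that the duplicate injections agree, and fit each vector's concentration series globally to a 1:1 model. Calculate KD = koff/kon. The vector with the lower KD binds more tightly, provided that the gap exceeds the experimental uncertainty. Where the model fits poorly, withhold the constants and investigate aggregation or mass transport.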